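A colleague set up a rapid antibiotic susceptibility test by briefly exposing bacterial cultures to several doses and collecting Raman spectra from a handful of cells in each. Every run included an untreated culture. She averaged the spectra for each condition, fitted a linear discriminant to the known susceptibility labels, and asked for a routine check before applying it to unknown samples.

The averaging should go. Around the minimum inhibitory concentration, a susceptible culture can contain unchanged cells and two groups with mirror-image spectral changes. Their average looks deceptively resistant, and even without averaging, no single plane separates both groups from the middle. Express every cell as its spectrum minus the control mean for its strain and day. Fit a radial-kernel support vector machine to untreated versus inhibited susceptible cells, then let individual predictions decide each sample by majority. The gain is unquantified, so test both analyses on days excluded from training.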